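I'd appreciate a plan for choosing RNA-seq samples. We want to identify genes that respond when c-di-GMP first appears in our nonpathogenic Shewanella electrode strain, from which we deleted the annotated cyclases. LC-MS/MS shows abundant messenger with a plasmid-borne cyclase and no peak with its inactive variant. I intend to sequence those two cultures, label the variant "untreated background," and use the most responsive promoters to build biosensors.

A nondetect from cells expressing dead cyclase describes only those cells, because the protein can erase the measurable pool of a host that otherwise holds near-wild-type c-di-GMP. Your comparison could therefore select promoters that are already on in the intended sensor host.

Before sequencing, measure the deletion strain with empty vector beside both constructs and empty-vector wild type, matching induction, antibiotics and growth phase. Suppression has limited support and is not seen consistently between labs, so this check is essential.

Then sequence all four. Rank promoters by active versus empty vector in the deletion background. Use inactive versus empty vector to identify the dead protein's effects, and active versus inactive to assess dependence on catalysis.

If the empty-vector pool is undetectable, state the limit and confirm with a reporter under electrode conditions. If it is measurable, you are studying an increase from an existing level. To lower that level, look for pseudogenes retaining a catalytic domain downstream of a premature stop, which may still make enzyme. Test them by expression, delete positives and remeasure against the parent.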